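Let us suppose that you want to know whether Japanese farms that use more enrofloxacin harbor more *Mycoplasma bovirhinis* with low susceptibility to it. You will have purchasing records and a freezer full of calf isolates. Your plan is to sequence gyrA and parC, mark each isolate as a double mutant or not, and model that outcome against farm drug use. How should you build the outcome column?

Sequence a third target, parC′, along with the other two, and mark an isolate positive when it has a GyrA Ser83 change plus a Ser80 change in either ParC or ParC′.

Here is why that comes before any statistics. Most Japanese field isolates carry this divergent homolog, usually as well as ordinary parC, and it is often the only place where Ser80 has changed. With the GyrA change, such isolates have enrofloxacin MICs of around 8 µg/mL or higher. Yet their parC trace is beautifully wild type, and you would give them a zero. About half of your double mutants would go into the wrong group. A farm full of them would look like a farm with none, and your regression would have no way of telling.

Could you use GyrA alone as the outcome? No, because that change by itself is common and goes with lower MICs.

So, at the bench, begin with cloned isolates, since two single mutants in one tube can pass for a double. Grow them to log phase and extract the DNA. Run three separate PCRs, each with primers specific to one resistance-determining region. Your controls are PG43T for parC, HAZ2616 for parC′, and water. With PrimeSTAR GXL, use 35 cycles of 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 60 seconds per kilobase. Clean up the products and sequence with those same primers.

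Take care when you count residues. Our 83 and 80 are *E. coli* positions, so in the type strain you want GyrA 141 and ParC 87, and you find the matching ParC′ site by alignment.

Now fill in your column. Enter a one for altered GyrA Ser83 with altered Ser80 in either homolog, enter a zero otherwise, and fit that outcome against enrofloxacin use.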